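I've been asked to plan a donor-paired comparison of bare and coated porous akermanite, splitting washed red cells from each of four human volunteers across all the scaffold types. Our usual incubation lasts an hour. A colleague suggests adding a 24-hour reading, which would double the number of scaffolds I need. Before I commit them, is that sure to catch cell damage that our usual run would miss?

Yes, for lysis occurring in the tubes over that day. Akermanite scaffolds that all pass at an hour can later separate widely by coating, from hardly any lysis to around a third of the cells. Pairing by donor can't reveal damage that hasn't happened yet.

For every donor, I'll make separate 1-hour and 24-hour triplicates at 37 °C, with scaffold blanks and untreated and water-lysed controls for each. After blank subtraction, hemolysis is 100 × (test − untreated)/(lysed − untreated), matched by donor and time. I'll commit the scaffolds, present both times and make my paired comparisons at 24 hours.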